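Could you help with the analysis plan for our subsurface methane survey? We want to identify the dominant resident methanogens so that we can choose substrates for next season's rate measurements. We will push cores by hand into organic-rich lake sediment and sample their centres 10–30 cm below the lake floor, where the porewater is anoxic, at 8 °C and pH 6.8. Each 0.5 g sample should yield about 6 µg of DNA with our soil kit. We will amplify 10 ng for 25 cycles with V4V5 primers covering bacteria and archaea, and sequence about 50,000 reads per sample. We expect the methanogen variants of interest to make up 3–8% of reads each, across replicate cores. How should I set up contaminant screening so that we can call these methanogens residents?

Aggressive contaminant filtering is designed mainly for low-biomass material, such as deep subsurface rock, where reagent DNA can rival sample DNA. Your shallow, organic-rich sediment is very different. How much foreign DNA would it take to imitate one of your methanogens? Its share of the extract is what matters, since an aliquot keeps the same proportions. If reads roughly track DNA mass, a 3% variant represents 0.03 × 6,000 ng = 180 ng per extraction. Even a hundredfold amplification bias would require 1.8 ng from one organism, well above ordinary kit traces. PCR reagents likewise have little chance against 10 ng of template.

Coring is an unlikely source too, because you use no drilling fluid and avoid the smeared walls. Anoxic, organic-rich mud is also where methanogens ordinarily live.

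I would keep the screening routine, sequencing one extraction blank per batch and a no-template control to catch gross handling failures. Judge them by product yield and read counts, and do not automatically delete shared variants, since abundant residents can leak into nearly empty blanks.

Call the variants that recur at 3–8% across cores residents, and choose substrates from their taxonomy. Provided the yields are near your estimate, I am highly confident that contamination will not alter that list. Next season's rates will show which pathways are active.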